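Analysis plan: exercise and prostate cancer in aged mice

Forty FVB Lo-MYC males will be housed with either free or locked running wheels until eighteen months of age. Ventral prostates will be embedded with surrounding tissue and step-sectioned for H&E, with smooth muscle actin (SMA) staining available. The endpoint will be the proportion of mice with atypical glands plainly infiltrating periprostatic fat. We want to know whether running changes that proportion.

Carcinoma will be scored on H&E alone. Additional stains matter in this model when a call rests on the border of an SMA-poor cribriform gland, since intraepithelial lesions often lose most of their sheath without visibly invading. Our endpoint counts only glands plainly infiltrating fat. These are carcinoma by morphology, and a basal cell stain would merely confirm the diagnosis.

Every block will be sampled at the same interval, with comparable amounts of surrounding fat included in both arms. Two readers unaware of wheel assignment will examine all levels independently and resolve differences together at the microscope. An animal will be positive if any level shows clear infiltration of fat by atypical glands. All other evaluable animals will be recorded as negative for this endpoint.

We will give the proportion positive in each arm, along with the difference and its 95% confidence interval. Early deaths and unusable specimens will be listed by arm. The groups will be compared using Fisher's exact test, and the outcome will be reported as carcinoma invading periprostatic fat.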